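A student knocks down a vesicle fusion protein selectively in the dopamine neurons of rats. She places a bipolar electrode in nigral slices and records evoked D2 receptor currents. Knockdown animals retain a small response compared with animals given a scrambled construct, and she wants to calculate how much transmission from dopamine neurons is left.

These currents arise when the electrode excites both dopamine neurons and norepinephrine axons, whose transmitters share D2 receptors.

**Why would dividing the raw amplitudes mislead?** The knockdown spares the norepinephrine input. Although minor in controls, it could supply half the residual, inflating apparent survival.

**What should she do?** She should suppress it in both groups with the α2 agonist UK14,304 (1 µM, about eight minutes), then divide the mean resistant knockdown amplitude by its control counterpart.

**What needs checking?** Recovery in 1 µM idazoxan excludes rundown. Expectations come from limited mouse evidence, so she should measure the loss in her rats.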